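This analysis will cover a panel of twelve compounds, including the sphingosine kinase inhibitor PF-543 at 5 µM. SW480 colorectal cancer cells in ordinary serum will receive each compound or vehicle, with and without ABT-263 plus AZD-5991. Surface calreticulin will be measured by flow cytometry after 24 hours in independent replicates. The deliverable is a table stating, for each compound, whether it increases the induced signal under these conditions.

The customary single micromolar dose has one relevant weakness, which is that PF-543 then inhibits both SphK1 and SphK2 and cannot distinguish them. Assigning an isoform would require a 100 nM comparison in ordinary and lipid-stripped serum, confirmed by knockdown. Our table records only whether each compound enhances the response, and that answer stands whatever the target.

We will therefore retain 5 µM and ordinary serum. For every replicate, we will divide the stimulus-plus-compound signal by the stimulus-plus-vehicle signal, and we will report the average ratio with its confidence interval alongside the compound-only control.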